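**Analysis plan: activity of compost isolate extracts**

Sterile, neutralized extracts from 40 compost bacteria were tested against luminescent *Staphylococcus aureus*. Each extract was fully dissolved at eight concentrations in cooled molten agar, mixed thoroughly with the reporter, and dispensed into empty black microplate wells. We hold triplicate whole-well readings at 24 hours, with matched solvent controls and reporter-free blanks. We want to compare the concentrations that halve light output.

The extracts were mixed throughout the agar before it set, so cells at the wall began with the same dose as cells at the center. Agar misleads when an antibiotic must travel outward from a colony and fails to reach the edge, leaving a bright rim that dominates the total. That arrangement calls for adding the reporter in broth. Here exposure does not depend on such travel, and we will use the agar readings as collected.

The wells also contain no living isolates to compete with the reporter. Partial dimming is therefore informative, and we will follow standard dose-response analysis.

1. We will calculate percent light as 100 × (sample − blank mean)/(solvent control mean − blank mean).
2. We will fit a four-parameter logistic curve against log concentration and inspect the residuals and replicate agreement.
3. We will report the concentration giving 50% light, with its 95% confidence interval, without extrapolating beyond the tested range.

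These values describe light inhibition by crude mixtures. Any claim of killing will require viable counts.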